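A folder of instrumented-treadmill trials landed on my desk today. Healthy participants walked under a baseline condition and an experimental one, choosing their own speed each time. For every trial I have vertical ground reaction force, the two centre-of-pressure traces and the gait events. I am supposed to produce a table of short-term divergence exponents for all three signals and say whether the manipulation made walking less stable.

My first instinct is to hard-code a one-stride regression. What would that measure? Vertical force finishes its fast divergence in about 0.5–0.75 stride, so I would be averaging in flat curve. Sideways pressure takes around 1.5–2 strides, so I would cut it off midway, and fore-aft pressure goes on longer yet. Could I scale the window by period? No, because that would give the fore-aft trace, which cycles every step, a short window when it needs the longest.

Those durations were judged by eye and may shift with my embedding, so I need my own plots, extended until they settle. For each, I will subtract the initial log separation from the peak, locate where the curve first gains 10% and 90% of that amount, and fit the stretch between.

I want every line drawn over its curve. If one mostly follows a slow tail, the rule is wrong for it. Nor do I know that this is more repeatable than fixed timing, so I will shift the cutoffs and curve length and see whether my conclusion holds. Since people chose their pace, I will also try speed as a covariate.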